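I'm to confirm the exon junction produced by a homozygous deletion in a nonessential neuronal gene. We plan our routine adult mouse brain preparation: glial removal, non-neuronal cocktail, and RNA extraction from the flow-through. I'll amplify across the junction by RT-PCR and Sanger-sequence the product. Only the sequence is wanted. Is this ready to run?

A flow-through holds any cell that escapes labelling, so mine may contain more than neurons. This cocktail gives 90% purity or better in some laboratories and leaves endothelium or oligodendrocytes in others. Anyone comparing expression should check markers and yield, then consider CD31 beads or prior anti-O4 depletion.

But stray cells mislead by changing transcript proportions, or by having their RNA credited to neurons. I'm measuring neither abundance nor cellular origin. Unrelated RNA can dilute my template, but it cannot rewrite the junction, and PCR needs little starting material. I'll run the preparation as written, without additional beads, check the band on the usual gel, and send it for sequencing.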